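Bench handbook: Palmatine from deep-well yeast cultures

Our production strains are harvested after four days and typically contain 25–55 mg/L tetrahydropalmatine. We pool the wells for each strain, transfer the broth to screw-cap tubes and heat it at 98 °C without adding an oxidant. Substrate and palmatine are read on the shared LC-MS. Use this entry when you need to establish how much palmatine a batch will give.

The essential rule is to keep heating until palmatine levels off. Most substrate is gone within about four hours, yet you may have roughly four times more product by hour 36.

1. Measure both compounds before heating, recording substrate as S0 and palmatine as P0. Cultures can already hold enough palmatine to make a poor conversion look nearly complete.

2. Prepare palmatine standards reaching P0 + 0.99 × S0 in mg/L. This is the theoretical ceiling, with 0.99 correcting for molar mass, so late samples will stay in range.

3. Fill three tubes per time point to the same volume and cap them. Matching headspace keeps the air supply comparable, and replicates reveal your measurement error.

4. Collect tubes at 0, 4, 12, 24, 36 and 48 hours. Budget for about 36 hours, but keep the later set because that duration is not a proven optimum.

5. From molar substrate S and palmatine P, tabulate consumption, 1 − S/S0, and net yield, (P − P0)/S0. Keep them separate, because early consumption can overstate production three- to fivefold.

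6. Record S0 − S − (P − P0) as pending material. It probably includes partly oxidized molecules that are still on their way to palmatine.

7. Finish when sets taken many hours apart show no gain beyond replicate error. Shorter gaps can hide continued formation. Relabel pending material as lost only once product is steady or declining.

8. Compare late changes in the two compounds. Palmatine rising by more than substrate falls supports the intermediate explanation, which is still an inference. A dihydro signal at m/z 354 offers further support, although its isomers differ in stability.

9. Report your own net yield with its heating time, since broths can give anywhere from about a third to 80%. Start over after changing tubes, aeration, medium or temperature. Do not apply these numbers to enzymes, added oxidants or products that heat destroys.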